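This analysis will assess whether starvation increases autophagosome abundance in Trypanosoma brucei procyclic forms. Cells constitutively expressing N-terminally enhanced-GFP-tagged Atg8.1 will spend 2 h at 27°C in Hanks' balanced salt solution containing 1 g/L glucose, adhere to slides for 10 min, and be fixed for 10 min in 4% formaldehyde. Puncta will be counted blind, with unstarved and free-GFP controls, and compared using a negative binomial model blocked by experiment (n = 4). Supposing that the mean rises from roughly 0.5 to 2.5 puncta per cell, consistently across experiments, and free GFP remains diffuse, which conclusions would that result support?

That result would support the conclusion that 2 h of amino acid starvation increases the abundance of Atg8.1-positive autophagosomes roughly fivefold in these cells. We will report the rate ratio with its 95% confidence interval.

Blind counting and agreement across four experiments make scoring bias or a single unusual culture unlikely explanations. Diffuse free GFP shows that the puncta depend on Atg8.1 and do not arise from the fluorophore responding to starvation or fixation.

GFP is about twice the size of Atg8.1, so could the tag be driving the change? It would have to cause clustering only during starvation, and only when fused to Atg8.1. This is unlikely, because the N-terminal position leaves the C-terminal glycine available for lipidation, and the same fusion forms few puncta in fed cells. The tag therefore does not alter our interpretation.

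Because the counts reflect both formation and clearance, we will describe the finding as an increase in autophagosome number, which is the quantity this analysis sets out to measure.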